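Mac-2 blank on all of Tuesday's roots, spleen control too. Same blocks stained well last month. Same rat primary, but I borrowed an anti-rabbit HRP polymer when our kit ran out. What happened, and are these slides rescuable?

The borrowed polymer is almost certainly the cause. Anti-rabbit polymer won't recognise a rat primary, so there was no HRP on the sections to develop the DAB. That explains the blank spleen too. The slides should be rescuable, because the antigen is still there and no DAB has been deposited over it.

Try this on the spleen and one root first, alongside a fresh spleen section:

1. If they're coverslipped, soak them in xylene until the coverslips slide off unaided, which may take overnight. Rehydrate through graded ethanols. For aqueous mountant, soak in warm PBS instead. The haematoxylin can stay.

2. Skip repeat antigen retrieval initially, since the first round generally holds and more heat can lift the roots.

3. Block again, then reapply Mac-2 at your usual dilution, overnight at 4°C. The original antibody may not have survived dehydration and mounting.

4. Detect with an anti-rat HRP polymer, ideally mouse-adsorbed, typically for 30 minutes. If you only have the borrowed kit, first add an unconjugated, mouse-adsorbed rabbit anti-rat IgG at about 1:200 for 30 minutes as a bridge. Biotinylated anti-rat followed by ABC also works.

5. Develop the DAB under the microscope, then use that time for the remaining slides.

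If both spleens stain, go ahead with the batch. If only the fresh one does, give the rescued slides about ten minutes of your usual retrieval, or recut from the blocks. If neither does, mix a drop of polymer with working DAB. It should brown quickly, and if it doesn't, replace the DAB and peroxide first. If it does, try a fresh aliquot of primary.

Rescued sections may stain a little differently, so compare one with a freshly stained neighbour before pooling their area measurements with last month's.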